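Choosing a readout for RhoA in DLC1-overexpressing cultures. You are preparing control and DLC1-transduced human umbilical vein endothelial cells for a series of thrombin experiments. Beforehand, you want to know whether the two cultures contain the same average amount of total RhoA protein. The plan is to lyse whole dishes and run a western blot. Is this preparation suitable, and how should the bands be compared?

A whole-culture lysate combines material from all cells and compartments, so its signal is an average over the dish. Whether that causes trouble depends on what you are asking.

It does cause trouble when you ask whether DLC1 inhibits Rho activation. In these cells, overexpressed DLC1 blocks the thrombin-induced rise at the basal membrane, while a rhotekin pull-down continues to show efficient RhoA activation. That question requires following expressing cells during stimulation, with the active-Rho sensor dT-2xrGBD and total internal reflection fluorescence microscopy.

Your quantity is average total RhoA protein. Each molecule counts equally, wherever it sits and whether it carries GTP or GDP. The average provided by the lysate is therefore the right measurement, and an activity sensor would not supply it.

1. Grow control and DLC1 cultures at matched passage and confluence, and harvest them at the same time after transduction.
2. Rinse with cold phosphate-buffered saline to remove serum proteins.
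3. Lyse in an SDS-containing buffer with protease inhibitors, so that both membrane-bound and cytosolic RhoA are recovered.
4. Measure protein concentration with a detergent-compatible assay. Use a dilution series to find a load within the linear range of detection.
5. Run equal amounts on a gel suited to a protein of about 22 kDa, with both conditions on the same gel.
6. Transfer, stain the membrane for total protein, and record that image.
7. Probe with a validated RhoA-specific antibody. Confirm DLC1 overexpression in the same lysates, using a lower-percentage gel if needed.
8. Subtract background from each unsaturated RhoA band, and divide by the total protein signal in its lane.
9. Divide the DLC1 value by its matched control value. Repeat with independent transductions, and calculate the mean ratio and its confidence interval.

Proceed with the whole-lysate blot, and report the ratio as the relative abundance of total RhoA in the two cultures.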